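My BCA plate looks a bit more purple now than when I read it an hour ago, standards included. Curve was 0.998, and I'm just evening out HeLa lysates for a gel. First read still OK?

Yes, your first read is fine. The BCA reaction has no true endpoint, so standards and samples all keep darkening. What matters is that they were read together.

As long as your lysates fell within the standard range, use those numbers and load the gel.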